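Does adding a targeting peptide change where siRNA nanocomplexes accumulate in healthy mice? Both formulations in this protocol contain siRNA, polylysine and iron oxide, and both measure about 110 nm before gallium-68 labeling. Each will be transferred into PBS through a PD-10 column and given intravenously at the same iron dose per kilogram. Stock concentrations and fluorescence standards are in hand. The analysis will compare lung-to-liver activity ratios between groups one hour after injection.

Each pool will be filtered through sterile 0.22 µm PVDF before doses are set. The buffer exchange can itself generate micron-sized clusters, so direct injection could make capillary trapping look like peptide targeting. About four-fifths of the material should pass, but each filtrate will be assayed separately. Volumes will be calculated as iron dose per kilogram × animal mass ÷ filtrate iron concentration. Because evidence beyond one particle platform is lacking, practice runs with stable gallium will verify recovery, siRNA retention and a single size peak for both formulations.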